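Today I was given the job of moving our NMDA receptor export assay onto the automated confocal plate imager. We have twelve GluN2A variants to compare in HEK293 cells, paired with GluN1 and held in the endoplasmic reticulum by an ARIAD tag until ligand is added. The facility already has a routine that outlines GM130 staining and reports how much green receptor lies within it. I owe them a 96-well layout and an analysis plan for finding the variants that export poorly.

Before drawing a layout, I have to ask whether normal receptors would score in that routine. They probably would not. Released GluN1/GluN2A gets to the plasma membrane by 60 minutes with no detectable Golgi enrichment along the way. Whether it passes quickly, exports only a small fraction or takes another route is unsettled. In any case, the imager could give healthy and trapped variants the same number, so I will build the plate around surface staining.

A pilot comes first, because support for this pattern is limited and findings differ between labs. It needs wild-type surface staining at 0, 30, 60 and 120 minutes. In separate wells, I will follow mean green intensity inside versus outside the GM130 outline, including GluN1/GluN3A at 0 and 30 minutes. A rising GluN3A ratio, with a flat GluN2A ratio despite surface arrival, would confirm my choice.

For the main plates, the wells receive one part GluN1-1a, carrying ARIAD and extracellular mNeonGreen, to two parts untagged GluN2A. Tagging GluN2A instead risks escape before release. After roughly 24 hours, half of each variant's wells get 1 µM ligand for an hour, and half stay untreated. The dispenser then applies 4% paraformaldehyde for seven minutes. Anti-mNeonGreen and a spectrally separate secondary follow in detergent-free buffer, and a second fixation finishes the plate.

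The software should outline whole cells and calculate (surface stain minus background) / native mNeonGreen, scaled to released wild type. I will collect 50 or more cells per condition over independent transfections and model the logarithms by variant and ligand.

A plate passes only if untreated wells and ligand-treated wells with GluN1-1a alone show almost no staining. I will compare weak variants with their steady-state surface levels, where matching losses support an early defect. Since removal from the membrane also affects this score, I will test antibody uptake wherever internalization is a plausible explanation.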